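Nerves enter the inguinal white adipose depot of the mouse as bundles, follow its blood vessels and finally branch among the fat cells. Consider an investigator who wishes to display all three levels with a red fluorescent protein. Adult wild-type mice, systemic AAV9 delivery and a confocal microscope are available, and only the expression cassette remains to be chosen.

The recommended cassette uses EF1α. Coverage takes priority over a dark background, and EF1α labels both tyrosine hydroxylase (TH)-positive and CGRP-positive axons with less non-neuronal expression than CAG. The nominally pan-neuronal hSyn1 may omit both classes, although synapsin is widespread in these nerves. Immunostaining the reporter, as with anti-GFP, does not correct the omission. Any additional selectivity should come from counterstains or Cre-dependent expression. Because outcomes are inconsistent across laboratories, the investigator should establish in a pilot what proportion of each immunostained class contains reporter at all three anatomical levels.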